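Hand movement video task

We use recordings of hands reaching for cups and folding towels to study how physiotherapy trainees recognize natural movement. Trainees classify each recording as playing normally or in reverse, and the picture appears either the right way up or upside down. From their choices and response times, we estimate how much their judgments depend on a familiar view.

Run the two picture orientations as separate, counterbalanced blocks. An overturned scene looks abnormal whichever way it plays, so mixing views may pull answers toward orientation and add switching delays that masquerade as effects of familiarity.

1. Start half the trainees upright and half inverted to balance learning. Change views only during a pause.
2. Fill both blocks with the same recordings so that content cannot explain a difference.
3. Reverse half the trials in each block, in random order, so that neither answer is favored.
4. Prompt for the choice when the recording finishes, which fixes viewing time.
5. Score each trainee's views separately. Convert the proportions of "normal" answers to normal and reversed recordings into standard normal quantiles, A and B. Sensitivity is A − B, and criterion is −(A + B)/2.
6. Contrast these scores and log response times between views. Check block order for carryover, and test criteria against zero for residual bias.

The rationale is tentative and borrowed from talking faces. Confirm it for hands by randomly allocating trainees to mixed or blocked schedules with matching trial counts and comparing the view effects.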